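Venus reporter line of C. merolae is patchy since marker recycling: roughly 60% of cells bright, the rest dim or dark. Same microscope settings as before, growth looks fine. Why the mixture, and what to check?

Most likely the culture is now a mixture of genotypes, with some cells having lost or rearranged the reporter during recycling. This happens particularly when Venus shares a promoter or terminator with the marker, or when the original line had tandem copies. Cell cycle variation in expression is the next candidate, followed by silencing.

1. Check chlorophyll fluorescence in the dark cells to exclude dead ones, and image the pre-recycling line and wild type alongside, grown identically. If the older line is equally patchy, look at growth phase and light regime.
2. Isolate 12 to 24 clones by limiting dilution or on starch beds. Uniformly bright and uniformly dark clones indicate a mixed stock, while clones that turn patchy again suggest variable expression or continuing instability.
3. Run PCR across the locus and within both Venus and the marker on bright and dark clones, then sequence the reporter. Deletions point to recombination, and qPCR will reveal copy number differences.
4. If the DNA is intact, image a synchronized culture over a day. Brightness that tracks division suggests promoter regulation, while persistently dark cells suggest silencing.

A uniformly bright, marker-free clone that holds for several passages solves it, so freeze that early. If none is stable, rebuild as a single copy without repeats flanking Venus.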